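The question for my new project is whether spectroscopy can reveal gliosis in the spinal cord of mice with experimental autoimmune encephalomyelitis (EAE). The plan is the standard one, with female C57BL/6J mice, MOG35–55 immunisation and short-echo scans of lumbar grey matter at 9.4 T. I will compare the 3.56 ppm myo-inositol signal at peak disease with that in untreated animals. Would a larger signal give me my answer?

It would not, even though gliosis does occur in these cords. Glycine shares that position and is plentiful here, and I should expect its fitted level to be nearly a third higher in the sick mice. More glycine is the likeliest explanation, since it also rises in tissue assays, but some extra myo-inositol could be counted with it.

I need both in the basis set and an echo time of 14 ms. I will fit each group with and without glycine, compare residuals, check how strongly the two estimates correlate, and tally failed fits by group.

Myo-inositol will fail in most EAE animals. Can I show it is stable another way? A 30 ms scan will not do it, because myo-inositol fits unreliably there. Nor will its weak 4.06 ppm resonance, whose neighbour lactate appears to go up in EAE.

If glycine improves the fit and proves reliable and separable in both groups, I will write "probably glycine". Otherwise, I will give the sum. I will also keep tissue for a metabolite assay and glial staining.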